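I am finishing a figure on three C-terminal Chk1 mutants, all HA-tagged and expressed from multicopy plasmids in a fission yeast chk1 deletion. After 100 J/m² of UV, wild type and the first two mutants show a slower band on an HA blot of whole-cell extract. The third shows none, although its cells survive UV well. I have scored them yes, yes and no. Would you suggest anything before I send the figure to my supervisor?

Keep both positives and change the third to unresolved. Multicopy expression shrinks the shifted fraction, and your mutation may push it below detection while wild type remains visible. Good survival adds to my suspicion, since weak phosphorylation can accompany it, but you need a blot to decide.

1. Repeat the untreated and UV cultures for that mutant, wild type, S345A and empty vector. Lyse cold with phosphatase and protease inhibitors.
2. Incubate 10 mg of each extract in 500 µL with a depleting amount of mouse anti-HA for an hour at 4°C, then with 50 µL of protein A beads for another hour.
3. Wash three times and boil for five minutes in 120 µL of 2× Laemmli buffer.
4. Run duplicate 8% gels with 55 µL per lane. Use a fission yeast Chk1 phospho-S345 antibody on one blot and rabbit anti-HA on the other.

The faintest reproducible induced phospho-band makes it a yes. A blank counts only with comparable recovery, a wild-type response and clean negative controls. Call that "no detectable S345 phosphorylation," since the assay's sensitivity has not been established.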